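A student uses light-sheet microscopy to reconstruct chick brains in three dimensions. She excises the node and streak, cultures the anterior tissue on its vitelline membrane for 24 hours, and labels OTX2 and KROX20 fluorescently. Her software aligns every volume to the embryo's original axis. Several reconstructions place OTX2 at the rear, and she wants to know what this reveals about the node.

**1. How do such volumes arise?** When the excision slot stays open under loose confinement, the neural halves collide and protrude backwards, taking OTX2 behind KROX20.

**2. Can better reconstruction establish a polarity change?** No. A fixed volume records where cells ended up, however they travelled.

**3. What should she change?** She should clear yolk and saline, push the edges together, and closely encircle the explant with membrane burns at about 250°C, allowing healing in normal orientation. Evidence for this is limited to examples, so she should check by filming live cultures.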